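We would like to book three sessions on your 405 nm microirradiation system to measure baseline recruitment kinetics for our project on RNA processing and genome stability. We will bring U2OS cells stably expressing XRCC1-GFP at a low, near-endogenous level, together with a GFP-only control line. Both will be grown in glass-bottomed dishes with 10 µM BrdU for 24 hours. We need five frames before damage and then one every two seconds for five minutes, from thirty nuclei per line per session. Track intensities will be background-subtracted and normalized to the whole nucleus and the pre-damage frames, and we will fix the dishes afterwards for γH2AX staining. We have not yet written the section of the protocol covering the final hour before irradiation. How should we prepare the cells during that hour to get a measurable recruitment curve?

The cells will already be sensitized when that hour begins. A day in 10 µM BrdU covers roughly one U2OS cycle, so most nuclei should carry substituted DNA, and a focused 405 nm beam should produce plenty of the single-strand breaks that recruit XRCC1. BrdU responds much more weakly at 405 nm than under ultraviolet light, which makes me consider a brief Hoechst incubation. But XRCC1 is a very sensitive reporter, and we can adjust the laser dose. Hoechst would add its own photochemistry and can disturb transcription and topoisomerase activity, an unwelcome change to the baseline for a project on RNA processing.

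Low expression doesn't persuade me that stronger sensitization is needed either. The images will be dimmer, but a small free pool should give good contrast at the track. Normalizing to the whole nucleus handles most of the bleaching over roughly 150 frames, and the GFP-only line will show whether the beam produces any apparent recruitment by itself. I expect accumulation within seconds and a peak within the first couple of minutes, which the proposed sampling should capture.

What matters more directly is that recruitment depends on PARP activity and protein exchange, so cooling or a drift in pH could shift the curve. There is no reason to withdraw serum or add an inhibitor. Removing free BrdU costs nothing, since the useful portion is already in the DNA. Thirty nuclei imaged one after another would take over two and a half hours per line, so the cells need proper culture conditions on the stage, and a simple saline buffer would serve them poorly.

I am fairly confident that the planned BrdU treatment is enough for a measurable curve. About an hour before irradiation, I would replace the medium with warm, phenol red-free complete medium containing the usual serum, then let the dish settle on the stage at 37°C with 5% CO₂ for the last twenty to thirty minutes. Then I would go ahead, with no additional sensitizer.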